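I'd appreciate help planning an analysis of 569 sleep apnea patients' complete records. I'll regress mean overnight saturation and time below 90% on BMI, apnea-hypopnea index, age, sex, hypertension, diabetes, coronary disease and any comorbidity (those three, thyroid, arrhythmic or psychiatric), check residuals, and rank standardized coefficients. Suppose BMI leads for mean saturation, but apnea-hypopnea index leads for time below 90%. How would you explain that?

Haemoglobin passing through the lungs of a heavy, supine sleeper meets poorly ventilated lung bases all night. It leaves slightly less saturated even between apneas, perhaps at 93% instead of 96%, which lowers the mean without crossing 90%. During an obstruction, alveolar oxygen falls for tens of seconds and haemoglobin reaches the steeper part of its dissociation curve, then reloads after arousal. Repeated dips accumulate time below 90%, while the recoveries limit their effect on the mean.

Correlated predictors could blur this separation, but the correlation would need to be severe. A plausible correlation of roughly 0.5 between BMI and apnea-hypopnea index widens standard errors by only about 15%, leaving them near 0.04 to 0.05 in standardized units with 569 patients. The composite comorbidity term overlaps its components, but that mainly destabilizes their coefficients and should barely affect the two leading predictors.

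The likeliest explanation is therefore physiological: body mass chiefly sets baseline oxygenation, while event frequency chiefly drives excursions below the threshold, with each contributing to both outcomes. A confidence interval for the difference between the two coefficients in each model will show how firmly either can be said to lead.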